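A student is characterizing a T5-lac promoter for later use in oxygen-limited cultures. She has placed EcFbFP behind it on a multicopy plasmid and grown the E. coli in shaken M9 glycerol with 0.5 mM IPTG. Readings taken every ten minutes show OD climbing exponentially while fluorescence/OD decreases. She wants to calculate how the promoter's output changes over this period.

Begin with what the instrument sees. Fluorescence F, read at 450 nm excitation and 495 nm emission, includes the cells' own glow. Reporter signal per biomass is therefore c = F/OD minus the same ratio for nonexpressing cells.

Where ln(OD) is linear in time, biomass X obeys dX/dt = μX. Total reporter signal is cX, and differentiating gives net production per biomass as dc/dt + μc. With s defined as the slope of ln(c), this becomes c(μ + s).

Fit μ and s within each culture's exponential window. If s is near zero, production balances dilution. If it is near −μ, net production is nil and c halves every doubling. Anything steeper requires loss beyond dilution.

Transcription never appears separately in this result. Net production counts protein that is made and loaded with flavin, less whatever is lost. Strongly expressed EcFbFP, like PpFbFP, can decline in minimal medium, especially glycerol, under a constant promoter. Degradation explains part of this, while flavin shortage remains a hypothesis. Reading the slope as shutdown would confuse reporter and promoter.

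The decisive step is thus to vary the reporter alone. Build an iLOV version, which tends to report more faithfully, and a YFP or GFP benchmark with the same promoter, vector, and host. Grow them in M9 glycerol at several IPTG levels from 0.01 to 10 mM, with aeration because the benchmark needs oxygen. Subtract background carefully, since iLOV is dim. Compare μ to detect burden, remembering that normal growth does not exclude drift. Then compare s, crediting the promoter only with trends the benchmark shares.

If they disagree, run Western blots on equal biomass at three exponential-phase times. Weakening bands suggest degradation or reduced synthesis, whereas constant bands with fading fluorescence suggest incomplete flavin loading. Change reporters or adopt conditions where the profiles match.

Support for this behavior covers few conditions and short growth windows, so she should measure it in her own strain and check iLOV against mRNA once oxygen is removed.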